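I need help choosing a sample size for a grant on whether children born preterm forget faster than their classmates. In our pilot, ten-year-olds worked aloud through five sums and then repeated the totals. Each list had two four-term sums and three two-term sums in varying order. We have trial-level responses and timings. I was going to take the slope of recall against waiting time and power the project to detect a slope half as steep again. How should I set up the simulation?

Correct the slope before simulating, because it is probably too shallow. Children recall totals from multi-step sums worse, even though waiting only begins once the total is reached. In your lists, a total followed by both long sums must come from a short one. Easier totals thus wait longest, which distorts your target effect and sample size.

1. Score recall against the totals the children actually spoke.
2. Tabulate it by position, own length and number of later long sums. Keep only delay contrasts matched on the first two.
3. Fit logit(probability correct) = child intercept + categorical position + session + b × own sum is long + d × seconds spent on later sums.
4. Refit without b. If d shrinks toward zero or becomes positive, masking is likely.
5. Simulate from the full model, steepening d by half in the preterm group and trying values across its confidence interval.

In the main project, randomize each sum's length independently, since a constant mix cannot separate earlier, own and later lengths. Let b differ between groups too. Describe d as loss from time and interference combined.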